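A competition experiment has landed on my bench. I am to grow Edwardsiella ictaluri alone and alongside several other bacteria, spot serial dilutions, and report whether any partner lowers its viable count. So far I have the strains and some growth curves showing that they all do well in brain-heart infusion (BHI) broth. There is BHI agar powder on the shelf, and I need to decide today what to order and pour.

The plates are my biggest decision. Healthy broth growth does not guarantee colonies, and this organism can come up in patches on plain BHI agar. Bovine liver catalase brings back separate colonies, so I will order it and use 100 U/mL throughout.

Presumably peroxide from autoclaving or light stops solitary cells, while crowds protect themselves. That could leave me undercounting by an unknown amount. Worse, a partner that makes catalase might rescue cells only in the mixed spots, and I could overlook real inhibition.

I will autoclave the agar and let it reach 45–50 °C so that I don't destroy the enzyme. For each litre, I need 100,000 divided by the lot's U/mg, in milligrams. I will dissolve that fresh, filter-sterilize it, swirl it in, and pour at once. The plates then go into the refrigerator, away from light.

This advice comes from one strain, and neither dose nor mechanism has been examined, so I will first spot a pure dilution series with and without enzyme. I want roughly tenfold drops. Equal counts of distinct colonies would let me skip the supplement. If even the catalase plates jump from patches to nothing, I will see whether the enzyme bubbles in hydrogen peroxide and pour again.

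I also need each partner plated alone, to see whether I can pick out the yellowish E. ictaluri colonies. A lookalike or an overgrowing partner means adding a selective agent as well as catalase. My reference for its recovery must be nonselective catalase agar, since two enzyme-free media could agree and both be wrong.

For the real run, I will use at least three cultures per condition and spot all tenfold series, controls included, on one batch. I will incubate at 30 °C, look the next morning and at 48 hours, and read once numbers hold steady. Counting only distinct colonies, I get CFU/mL from mean colonies per spot times dilution factor, divided by millilitres spotted.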